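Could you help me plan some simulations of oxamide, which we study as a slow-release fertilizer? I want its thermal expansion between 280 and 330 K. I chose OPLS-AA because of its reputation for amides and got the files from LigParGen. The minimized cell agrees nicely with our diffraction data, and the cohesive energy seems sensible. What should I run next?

First establish that the crystal survives. LigParGen computes molecule-specific charges, so your model does not inherit tabulated OPLS-AA's reputation. In urea, its stronger charges apparently produce a dense amorphous solid while both of your checks still look fine. Oxamide may be unaffected, so test it.

Compare your oxygen, nitrogen and hydrogen charges with the tabulated amide values. Run both models for at least 10 ns at 300 K and 1 bar, using about 5 × 5 × 5 cells with independently scaling axes. Inspect the trajectories, and measure expansion only with a model that retains the experimental packing.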